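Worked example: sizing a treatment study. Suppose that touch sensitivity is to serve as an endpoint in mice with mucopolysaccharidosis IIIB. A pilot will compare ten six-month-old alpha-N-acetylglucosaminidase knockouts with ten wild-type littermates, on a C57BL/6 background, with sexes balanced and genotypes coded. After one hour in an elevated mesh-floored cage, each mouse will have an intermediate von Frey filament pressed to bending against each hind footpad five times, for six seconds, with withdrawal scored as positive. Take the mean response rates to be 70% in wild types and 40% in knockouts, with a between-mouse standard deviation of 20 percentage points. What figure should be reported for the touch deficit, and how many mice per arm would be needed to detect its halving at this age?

A von Frey filament buckles at a fixed force, so each application delivers much the same stimulus, and ten applications give one response rate per mouse. A positive score requires the animal both to feel the filament and to lift its paw, which raises the possibility that weak mice would be scored as insensitive. To explain this gap, though, weakness would have to prevent about three of every seven normal withdrawals. Lifting a paw within six seconds demands very little, and these knockouts still walk and rear at six months, with marked motor decline coming later. The difference can reasonably be read as sensory.

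The deficit is 70 − 40 = 30 percentage points, or about 43% of the wild-type rate. With ten mice per group, its standard error is 20 × √(2/10), about 9 points, giving a 95% confidence interval of roughly 11 to 49 points.

Halving the deficit would raise treated knockouts from 40% to 55%, a difference of 15 points or 0.75 standard deviations. For 80% power at a two-sided 5% significance level, the normal approximation gives n = 2 × (1.96 + 0.84)² × (20/15)², or about 28 per arm. Allowing for the t distribution adds one.

Report a touch deficit of 30 percentage points, and plan on 29 treated and 29 control knockouts completing the test at six months.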